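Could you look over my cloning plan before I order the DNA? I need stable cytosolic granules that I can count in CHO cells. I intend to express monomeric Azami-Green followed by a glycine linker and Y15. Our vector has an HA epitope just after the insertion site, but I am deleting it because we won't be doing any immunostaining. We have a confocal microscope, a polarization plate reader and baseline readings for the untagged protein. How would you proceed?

Countable granules seem to arise in two stages: Y15 stacks into β-sheet fibrils, and contacts between cargo molecules gather those fibrils into larger bodies. Your design puts both at risk. Deleting HA leaves Y15 at the extreme C-terminus, where it can assemble poorly, and monomeric cargo can look diffuse even after assembly.

1. Keep HA after Y15, or preferably move Y15 to the N-terminus, ahead of the linker.
2. Use tetrameric Azami-Green as the scaffold. Co-express any monomeric clients with their own properly placed tags, and add a nuclear export signal if granules collect in nuclei.
3. Compare both layouts with the HA-free design at similar expression, since the position rule has only been shown for superfolder GFP.
4. Measure untagged and central-proline tag controls alongside them. Remove untransfected background from the parallel and perpendicular channels, then calculate r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G is the detector correction. Lower r than the matching untagged cargo suggests clustering, with or without spots.
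5. Confirm by pelleting lysates, then start counting.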